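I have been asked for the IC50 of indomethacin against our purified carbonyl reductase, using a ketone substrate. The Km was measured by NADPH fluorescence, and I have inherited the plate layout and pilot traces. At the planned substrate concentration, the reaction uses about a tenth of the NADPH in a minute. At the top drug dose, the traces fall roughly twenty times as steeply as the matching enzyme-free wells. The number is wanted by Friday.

Most people would start with blank-subtracted fluorescence slopes. Is there any reason I shouldn't? That fails when turnover is so slow that, with an inhibitor dimming the signal, blanks rival or outrun the reactions. I would then need to stop the reactions and quantify product by chromatography and mass spectrometry. Here, even my most inhibited wells far outpace their blanks, so fluorescence will do. I will subtract matched blanks from the initial slopes, convert with NADPH standards at each dose to allow for dimming, normalise to solvent controls and fit the IC50 as usual.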